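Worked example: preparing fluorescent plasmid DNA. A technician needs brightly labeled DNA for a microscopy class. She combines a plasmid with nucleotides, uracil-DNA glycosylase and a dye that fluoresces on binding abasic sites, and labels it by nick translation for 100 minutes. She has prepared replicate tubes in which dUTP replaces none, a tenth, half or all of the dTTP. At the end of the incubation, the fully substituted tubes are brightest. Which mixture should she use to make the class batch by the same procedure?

She should use full substitution. To confirm the choice, she subtracts the reading of the tubes without dUTP from the others, checks that the replicates agree, and takes the largest corrected signal. She then scales up with the same concentrations and incubation time.

There is a related setting in which picking the brightest trial tube misleads. When rolling circle amplification runs for hours alongside the glycosylase and dye, heavy substitution gives an early lead, but mixtures containing less than about 2% dUTP can overtake it. A brief trial then predicts the wrong winner for a prolonged reaction.

Her reaction, however, is a 100-minute nick translation. Synthesis is limited, so brightness depends largely on placing many labeling sites in the DNA that is made. She has also compared the tubes at the very time at which the batch will be finished, leaving no later stage to predict. Cutting dUTP to 1% would merely remove most of the sites. The straightforward reading of her data is correct, and the batch can go ahead.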